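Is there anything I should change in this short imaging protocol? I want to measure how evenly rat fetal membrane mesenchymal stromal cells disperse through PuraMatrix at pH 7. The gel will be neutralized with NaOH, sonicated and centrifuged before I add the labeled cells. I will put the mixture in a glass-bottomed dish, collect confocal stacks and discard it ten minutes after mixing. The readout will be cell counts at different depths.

Your preparation suits this job, so keep it. There are two circumstances in which neutral PuraMatrix causes trouble. Simply neutralizing it with NaOH and adding these cells increases their death within ten minutes. Gel that has also been sonicated and centrifuged keeps them alive at ten minutes, but almost disappears from a beating rat heart within an hour. That is why heart coatings are made with acidic gel.

You are using the processed version, finishing at ten minutes and working entirely in a dish. The cells survive that exposure, and nothing has to remain attached to a heart.

1. Set up the microscope first, including the depth range and slice spacing, so that adjustments do not eat into your ten minutes.
2. Neutralize the cell-free peptide with NaOH, mix thoroughly and confirm pH 7.
3. Sonicate and centrifuge it with your established settings. Keep both operations, because sonication alone may not account for the better survival.
4. Have the labeled cells counted and well dispersed before combining anything. Add them only after all the gel processing is finished.
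5. Pipette gently, avoid bubbles and start a timer at first contact. Keep the peptide concentration, cell density and number of mixing strokes the same between dishes.
6. Transfer the mixture to the dish and collect stacks at positions chosen in advance. Make a fresh mixture for each dish so that none sits waiting for the microscope.
7. Finish by ten minutes. Divide each stack into layers of equal thickness, count each cell once and divide each count by the volume of its layer. Compare those densities across depths and between independently mixed dishes.

Switching to acidic gel would put the mixture at pH 4–5 and take you away from the condition you want to image. Run the protocol with the neutral, sonicated and centrifuged gel as planned.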